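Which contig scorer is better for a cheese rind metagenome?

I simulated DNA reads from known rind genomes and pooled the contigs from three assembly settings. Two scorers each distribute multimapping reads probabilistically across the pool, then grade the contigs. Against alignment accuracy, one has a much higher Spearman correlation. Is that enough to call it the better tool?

Not yet. Pooling produces nested contigs, which can lose their reads to longer ones and score at the floor despite being correct. That pile-up alone can decide your ranking.

Plot score against accuracy, flag each tool's bottom band, and check that its accurate members are nested and nearly without reads. Drop contigs flagged by either tool and recompute both correlations. Present these beside the full results, with counts and paired bootstrap intervals for the differences. The subset cannot stand alone because the scores selected it. If the analyses disagree, say the ranking depends on bottom-scored contigs.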